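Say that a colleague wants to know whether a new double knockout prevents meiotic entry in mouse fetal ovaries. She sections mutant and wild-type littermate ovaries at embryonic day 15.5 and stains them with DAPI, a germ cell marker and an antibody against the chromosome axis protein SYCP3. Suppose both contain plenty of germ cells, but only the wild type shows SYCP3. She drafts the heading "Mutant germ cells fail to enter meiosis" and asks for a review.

The heading goes beyond the stain. Germ cells can enter meiosis with an axis marker undetectable, as happens in a nematode mutant, and that is reason to check these ovaries. She should confirm that antibodies reach the mutant nuclei, compare their DAPI morphology with wild type, and try an independent meiotic marker, such as DMC1 foci. Meiotic morphology with that marker would show entry. If the readouts conflict, she should withhold judgment and try another marker. Until morphology and independent staining also support a block, her heading should read "SYCP3 is undetectable in mutant germ cells."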